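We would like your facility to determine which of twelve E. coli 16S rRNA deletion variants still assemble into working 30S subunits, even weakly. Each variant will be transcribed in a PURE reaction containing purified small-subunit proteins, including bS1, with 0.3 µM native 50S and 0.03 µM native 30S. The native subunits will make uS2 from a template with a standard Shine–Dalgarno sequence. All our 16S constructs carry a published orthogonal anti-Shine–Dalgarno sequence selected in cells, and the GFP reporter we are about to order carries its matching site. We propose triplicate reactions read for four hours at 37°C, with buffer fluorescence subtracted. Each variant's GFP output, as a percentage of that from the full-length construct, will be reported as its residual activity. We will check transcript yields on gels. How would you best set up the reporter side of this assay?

GFP will measure a variant's activity only if the native 30S subunits leave the reporter largely alone. You need them to make uS2, so they will be in every well. Although 0.03 µM sounds small, they are active from the start, whereas only a fraction of your transcribed 16S is likely to assemble. For a damaged variant, working native subunits could easily outnumber working new ones.

How well will the orthogonal site exclude them? It was selected in cells, where thousands of messages compete for native ribosomes and a poorly matched site loses out. In your reaction, the only competing message encodes uS2. Shine–Dalgarno pairing also helps initiation without being essential, and bS1 can recruit messages through accessible, AU-rich leaders. Spare native subunits may therefore translate a reporter that is nearly silent in cells. Results in PURE are mixed, with some labs seeing such a leak and others detecting none.

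Buffer subtraction would leave that signal in your results. Suppose native subunits gave 20 fluorescence units and full-length orthogonal subunits added 80. A dead variant would score 20 percent, and triplicates would agree nicely. Your gels would expose poor transcription, but could not tell you which ribosomes made the GFP. Fluorophore maturation matters much less, since a fast-maturing GFP has ample time in four hours. I cannot predict the size of the leak, but even a few percent could pass for the weak activity you want to find.

So I would hold off ordering a single reporter and first compare three or four on linear templates, keeping the matching site while varying the flanking leader and spacing. Test each with and without the full-length 16S template, leaving in both native subunits and the uS2 template, and choose the best ratio that still gives a strong signal. Then run your variants beside a control transcribing a 16S with an inactivated decoding site, which makes similar demands on the reaction. Subtract that control from both variant and full-length readings, and call a variant active only when it exceeds the control by clearly more than the replicate scatter.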